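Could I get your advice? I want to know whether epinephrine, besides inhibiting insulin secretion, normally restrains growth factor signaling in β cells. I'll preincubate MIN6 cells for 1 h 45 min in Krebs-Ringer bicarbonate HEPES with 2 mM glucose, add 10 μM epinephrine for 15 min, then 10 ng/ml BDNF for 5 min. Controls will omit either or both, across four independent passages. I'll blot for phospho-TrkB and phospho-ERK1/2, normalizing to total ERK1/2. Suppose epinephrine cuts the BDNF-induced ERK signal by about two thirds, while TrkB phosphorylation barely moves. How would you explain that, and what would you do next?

The obvious reading is that epinephrine acts downstream of TrkB, since the receptor is still phosphorylated but less signal reaches ERK. That would fit α2-adrenoceptors working through Gi/o, perhaps by lowering cAMP or calcium entry.

But you're asking whether this happens normally, which makes me look at the dose. Circulating epinephrine is roughly 0.1 to 1 nM at rest and several nanomolar under stress, so 10 μM is at least a thousandfold higher. It should essentially saturate α2 receptors, whereas physiological levels occupy only a small fraction. Receptor reserve might preserve some inhibition, but your two thirds could shrink to almost nothing, and one dose can't tell you which.

I'd next titrate from 0.1 nM to 10 μM, measuring inhibition of glucose-stimulated insulin secretion in parallel as a benchmark. Then I'd test the pathway with yohimbine and pertussis toxin, and repeat the low doses in primary islets.

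What holds is that strong adrenergic stimulation can suppress signaling between TrkB and ERK in MIN6 cells. Calling that a normal restraint requires an effect at low nanomolar concentrations.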